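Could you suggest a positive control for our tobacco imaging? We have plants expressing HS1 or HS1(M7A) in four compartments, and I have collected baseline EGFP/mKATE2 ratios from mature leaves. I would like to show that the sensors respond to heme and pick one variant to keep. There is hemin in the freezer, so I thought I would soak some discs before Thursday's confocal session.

Build Thursday's control around the leaf's own heme synthesis. A hemin soak without surfactant may leave even the cytosol unchanged, probably because little gets in, and you could end up discarding a good sensor.

On Wednesday, cut discs from leaves of equal age. Float one set on 0, 0.5, 1 and 2 mM 5-aminolevulinic acid (ALA) in 20 mM Tris, pH 7.4, for 24 hours in darkness. Give another set 0, 125, 250 and 500 µM gabaculine for 24 hours.

Divide summed EGFP by summed mKATE2 in each region, and compare with the mock for that variant and compartment. Heme quenches EGFP, so the precursor ALA should lower ratios and the synthesis inhibitor gabaculine should raise them. Judge this in cytosol, plastids and mitochondria, since nuclei hardly move.

Keep the variant with the clearest opposing responses, provided its baseline is independent of expression level. That may well be HS1.

Other labs have had mixed outcomes, so include a hemin dish and its vehicle control to check in your plants.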